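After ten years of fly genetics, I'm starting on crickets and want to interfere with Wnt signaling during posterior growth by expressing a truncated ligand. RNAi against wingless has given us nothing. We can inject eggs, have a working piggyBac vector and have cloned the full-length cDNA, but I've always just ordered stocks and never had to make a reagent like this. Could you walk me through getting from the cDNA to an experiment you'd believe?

I'd make a few C-terminal truncations modeled on Xenopus dnWnt8 and validate them in fly cells first. Meanwhile, try armadillo or arrow RNAi for a benchmark phenotype, since redundancy among Wnts could explain your wingless result.

1. Align your protein with published dominant negatives and choose three endpoints: the aligned cut, one about 12 residues earlier and another neighbor. The best cut can differ between species, and keeping the conserved cysteine doesn't guarantee a stable inhibitor. Keep the signal peptide and lipidation site.
2. Amplify each by PCR, clone tagged and untagged versions, and sequence them. Put the stop codon directly after the cut, since extra residues can reduce activity. Any N-terminal tag must follow the signal peptide.
3. Check abundance and secretion beside full-length ligand by western blot, and inhibition of a Wingless-driven TCF reporter in S2R+ cells, using 1:1, 3:1 and 10:1 ratios of truncated to full-length plasmid.
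4. Inject the best as capped, polyadenylated mRNA into early eggs, trying 0.1, 0.5 and 1 µg/µl with about 50 eggs each, alongside GFP controls and full-length ligand to show what overactivation looks like.
5. If expression fades before posterior growth, use piggyBac with the cricket actin promoter. Injected animals will be mosaic, and stable lines will probably need inducible or binary expression to survive.
6. Score segment number, caudal and even-skipped blind across three egg collections.

I'd believe a dose-dependent posterior defect that resembles pathway RNAi and is eased by full-length ligand. Truncated Wnts can inhibit several family members, so identifying the responsible ligands takes combined RNAi, starting with wingless plus Wnt8.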